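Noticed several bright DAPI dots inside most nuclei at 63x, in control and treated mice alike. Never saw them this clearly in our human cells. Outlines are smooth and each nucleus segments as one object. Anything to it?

Those are almost certainly chromocenters, and they're a normal feature of mouse nuclei. Mouse chromosomes carry large blocks of AT-rich major satellite DNA beside their centromeres, and these cluster into compact clumps of heterochromatin. DAPI prefers AT-rich DNA, so they stand out as bright dots, especially at 63x. Human satellite DNA doesn't usually form such prominent clusters, which is why your human cells look more even.

Their number and size vary with cell type and cell cycle stage, so some differences between neighbouring nuclei are expected. Apoptotic nuclei look quite different, typically shrunken and intensely bright, or broken into separate rounded fragments. Smooth outlines and the same pattern in controls and treated mice give you no reason to suspect damage.

Since each nucleus already segments as one object, you can carry on with your current settings. If you plan to measure DAPI intensity, just set the exposure so that the dots don't saturate.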